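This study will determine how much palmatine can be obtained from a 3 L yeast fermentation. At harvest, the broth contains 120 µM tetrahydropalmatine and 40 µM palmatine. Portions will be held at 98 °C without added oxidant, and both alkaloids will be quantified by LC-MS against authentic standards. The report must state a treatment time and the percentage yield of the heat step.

Tetrahydropalmatine and palmatine are four electrons apart, yet the substrate signal is lost at the first chemical step. Its disappearance therefore cannot mark completion. Partly oxidized forms probably accumulate and feed the product slowly, so palmatine can rise about fourfold between hours 4 and 36 even though little substrate remains. The endpoint will accordingly be the palmatine plateau.

1. Unheated replicates will confirm starting substrate, S0, and starting product, P0.

2. Triplicate capped aliquots with matching air headspace will be prepared for 0, 4, 12, 24, 36 and 48 hours, with spares for later times. Scheduling will assume about 36 hours, although this is not an established optimum.

3. Palmatine calibration will reach S0 + P0, or 160 µM.

4. For each time, molar substrate S and product P will give consumption, 1 − S/S0, net yield, (P − P0)/S0, and the unaccounted pool, S0 − S − (P − P0). Omitting P0 would inflate this broth's yield by about 33 percentage points.

5. The treatment time will be the earliest point after which palmatine shows no increase beyond replicate error over at least 12 hours. If it is still climbing at 48 hours, the spares will stay on the heat. The unaccounted pool will be called loss only after product has flattened or declined.

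6. Because the role of intermediates is inferred, late palmatine gains will be compared with substrate losses over the same intervals. Larger gains will indicate a reservoir. A dihydro signal at m/z 354 will serve as supporting evidence.

The report will give net yield at the plateau, with its replicate error. No literature yield will be substituted, since broths range from roughly a third to 80% for reasons not yet tested. Any change of vessel, aeration, medium or temperature will require a new series.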